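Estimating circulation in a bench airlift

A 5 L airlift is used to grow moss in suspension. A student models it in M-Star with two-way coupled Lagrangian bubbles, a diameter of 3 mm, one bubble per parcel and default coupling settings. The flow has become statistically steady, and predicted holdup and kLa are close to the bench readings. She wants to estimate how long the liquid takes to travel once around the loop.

The usual approach is to read circulation directly from the time-averaged velocities, which can mislead when each parcel represents many bubbles. A parcel of N bubbles exerts N^n times the single-bubble force, and M-Star has used n = 0.5 by default. Groups of 50 then lose about half their circulation with little change in kLa. Such models call for a third-law coupling exponent of 1, although this can be unstable at industrial scale.

Here, however, each parcel contains one bubble. Since one raised to any power is one, every bubble already delivers its full force. The exponent has no effect, and the student can use her existing run.

She should discard the start-up period and average the liquid volume flow, Q, through a horizontal section of the downcomer over several circuits. The mean circulation time is then t = V/Q, where V is the circulating liquid volume. As with any simulation, she should confirm that a longer averaging window and a finer grid leave the answer essentially unchanged, and compare it with a tracer pulse if one is available.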